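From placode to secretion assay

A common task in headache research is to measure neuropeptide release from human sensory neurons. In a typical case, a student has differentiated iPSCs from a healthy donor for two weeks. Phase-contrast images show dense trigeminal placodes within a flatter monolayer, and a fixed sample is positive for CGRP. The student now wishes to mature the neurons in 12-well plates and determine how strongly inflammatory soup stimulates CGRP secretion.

The decisive step is to passage the monolayer together with the placodes. Although its flat cells resemble contaminants, they probably supply a signal that maintains peptidergic fate. Placodes isolated from them switch off their early CGRP and develop into non-peptidergic neurons. An undisturbed dish retains the desired fate but becomes overgrown.

**Replating.** At about day 15, treat the complete culture with Accutase and disperse it gently into single cells, using the microscope to judge when digestion is sufficient. Take up the cells in medium with N2, vitamin A-free B27, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Distribute them onto Matrigel at 200,000 total cells/cm², which is 760,000 for a well of 3.8 cm². Matrigel combined with forskolin reduces the apoptosis that occurs on polyornithine/laminin. Continue culture to day 55 of differentiation or beyond. Sorting and antimitotics may remove the supporting cells and should not be introduced without testing.

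**Identity.** Stain mature wells for both CGRP and a neuronal marker. Around nine in ten neurons should express CGRP, although the well as a whole remains mixed. About half should respond to 10 µM capsaicin. Continued RUNX1 and RET expression in the absence of CGRP indicates the non-peptidergic fate.

**Release.** Expose parallel wells to soup or vehicle for 24 hours and assay the supernatants by ELISA. Fold release is the soup value divided by the vehicle value, and is typically about three to five. Forskolin must be equal across conditions because it promotes secretion itself. A four-hour exposure to 80 mM KCl serves as the positive control. Sumatriptan at 10 µM, supplied one hour before and during stimulation, should reduce the evoked response.

**Scope.** The procedure rests on a narrow evidence base, so repeat these checks for each new line. It is not established for dorsal root ganglion neurons made through neural crest.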